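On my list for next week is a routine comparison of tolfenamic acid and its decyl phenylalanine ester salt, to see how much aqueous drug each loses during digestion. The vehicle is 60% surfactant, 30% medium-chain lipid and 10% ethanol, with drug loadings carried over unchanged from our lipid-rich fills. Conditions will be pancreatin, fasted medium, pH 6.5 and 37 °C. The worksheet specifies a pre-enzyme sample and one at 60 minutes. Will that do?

The case to worry about is the lipid-rich version, with 60% medium-chain glycerides and only 30% surfactant. There, both forms go into dense oil and some precipitate soon after enzyme is added, and the salt mostly reappears in the aqueous phase by an hour. Two samples would hide that excursion.

My proportions are the other way round. With 60% surfactant at these same loadings, neither form gives a dense oil, and digestion lowers aqueous drug only slightly. The endpoint therefore misses little, and I have no reason to enlarge a routine comparison.

For each form I will run replicate digestions, taking one aliquot just before pancreatin and another at 60 minutes. Lipase gets inhibited immediately, and every tube gets 9,800 g for 15 minutes at 37 °C. After assaying the aqueous phase and correcting for dilution, I will calculate percentage loss as 100 × (pre-enzyme concentration − final concentration) / pre-enzyme concentration.

That gives me the comparison I was asked for. I am using the worksheet as written.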